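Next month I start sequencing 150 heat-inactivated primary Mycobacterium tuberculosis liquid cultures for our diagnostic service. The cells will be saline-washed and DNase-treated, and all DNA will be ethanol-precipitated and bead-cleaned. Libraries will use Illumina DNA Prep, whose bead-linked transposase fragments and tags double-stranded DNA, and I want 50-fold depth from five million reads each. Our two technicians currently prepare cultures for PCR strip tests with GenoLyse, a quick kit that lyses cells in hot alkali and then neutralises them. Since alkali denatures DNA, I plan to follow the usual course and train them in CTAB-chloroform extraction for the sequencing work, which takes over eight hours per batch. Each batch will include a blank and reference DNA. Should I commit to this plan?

I'm about to commit two technicians to eight-hour extractions because alkali denatures DNA and the transposase needs a duplex. Both statements are true. What I haven't measured is whether GenoLyse DNA is still too single-stranded when it reaches the transposase, after neutralisation, precipitation and bead cleaning.

How could it be usable? The tuberculosis genome is small, about 4.4 megabases, and roughly 65% GC, so its duplexes are stable and complementary strands find each other far more readily than in human DNA. Neutralisation allows pairing again, and precipitation concentrates the strands with salt. Some DNA might also escape complete separation during a brief lysis. I wouldn't expect full recovery, especially from dilute samples, but the kit accepts inputs down to about a nanogram, so a fraction might suffice.

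Would a mediocre library miss my target? Assuming 150-base reads, five million give about 170-fold raw depth, so I need around 30% to be useful. Human DNA could eat that margin, but washing and DNase should reduce it under either method. Carried-over lysis reagents should go in the cleanup. The objection that survives is low complexity or uneven coverage, since reannealing could favour repeats and particular base compositions. That could hide resistance mutations behind a respectable average depth.

CTAB has its own losses through repeated transfers, so it isn't automatically better for sparse primary cultures. And my planned blank and reference DNA would never tell me that the long method was unnecessary. I think the quick kit has a somewhat better than even chance of working, which is too uncertain for adoption but much too good to ignore with 150 cultures ahead.

I won't commit to the training yet. This month I'll split about eight cultures, including the weakest, between GenoLyse and CTAB, and take both through the intended cleanup and sequencing. At five million reads, I'll compare deduplicated depth, coverage across resistance genes and variant calls. If GenoLyse reaches 50-fold with matching coverage and calls, the technicians keep the method they know. Otherwise, I'll teach them CTAB.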